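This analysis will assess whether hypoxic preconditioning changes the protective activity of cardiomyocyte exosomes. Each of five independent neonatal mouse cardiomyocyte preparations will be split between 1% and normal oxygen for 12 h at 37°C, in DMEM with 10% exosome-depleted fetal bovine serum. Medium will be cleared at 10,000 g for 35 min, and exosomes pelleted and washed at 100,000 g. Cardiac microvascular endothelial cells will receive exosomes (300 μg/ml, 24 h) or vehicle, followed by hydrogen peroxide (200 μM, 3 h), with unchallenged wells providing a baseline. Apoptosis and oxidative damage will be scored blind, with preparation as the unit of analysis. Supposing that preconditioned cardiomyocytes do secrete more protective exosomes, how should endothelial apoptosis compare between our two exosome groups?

Let's start with what we score, which is endothelial cells entering apoptosis after peroxide. That falls if the cells become more resistant or if less peroxide reaches them. If preconditioning added nothing, equal exosome doses should give about equal apoptosis, even if both beat vehicle. Because we match the dose, simply secreting more exosomes would not create a difference.

Could hypoxia kill the donors, leaving us comparing debris with exosomes? Death would have to be extensive enough to supply a substantial share of the pellet. Neonatal cardiomyocytes have a strong glycolytic capacity, and ours keep their glucose and serum, so 12 hours at 1% oxygen is much milder than simulated ischaemia. The 10,000 g spin also removes most apoptotic bodies and large fragments. Some small vesicles from dying cells could remain, but they are unlikely to dominate, and a viability reading at harvest would document that.

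Could carried-over protein destroy the peroxide and imitate protection? We would need appreciably more scavenging activity in one preparation than in the other. Both start in the same medium and receive the same wash, which removes most soluble protein, so this is unlikely to explain a difference between them.

We should therefore see less endothelial apoptosis with hypoxic exosomes than with normoxic exosomes. The likely order is peroxide plus vehicle highest, then normoxic exosomes, then hypoxic exosomes, with unchallenged wells lowest. Oxidative damage should follow the same pattern, although we cannot predict the size of the gaps.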